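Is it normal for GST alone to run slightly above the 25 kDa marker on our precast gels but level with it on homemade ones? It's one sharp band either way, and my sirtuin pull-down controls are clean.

Yes, that's normal. GST is about 26 kDa, or a little more with the linker from an empty vector, so either position fits. Precast and homemade gels often differ in buffer chemistry and acrylamide percentage, which shifts prestained markers slightly relative to your protein. With one sharp band and clean controls, you can carry on with either gel.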